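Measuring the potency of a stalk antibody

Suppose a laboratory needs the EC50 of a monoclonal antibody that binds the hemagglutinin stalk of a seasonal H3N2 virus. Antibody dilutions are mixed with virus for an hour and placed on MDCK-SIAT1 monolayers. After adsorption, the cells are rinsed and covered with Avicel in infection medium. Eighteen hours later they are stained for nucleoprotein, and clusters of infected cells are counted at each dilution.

The customary protocol supplies antibody only around entry, yet a countable cluster also requires spread, which stalk antibodies can inhibit. Rinsing the antibody away can therefore inflate the EC50 roughly tenfold. Include each dilution in the overlay at its full final concentration, and count only clusters of five or more cells. Preincubation may then be unnecessary. Because the evidence is limited to one antibody and cell line, first compare continuous, overlay-only and washout exposure in triplicate. Omit preincubation if the overlay-only and continuous EC50s agree within replicate variation.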